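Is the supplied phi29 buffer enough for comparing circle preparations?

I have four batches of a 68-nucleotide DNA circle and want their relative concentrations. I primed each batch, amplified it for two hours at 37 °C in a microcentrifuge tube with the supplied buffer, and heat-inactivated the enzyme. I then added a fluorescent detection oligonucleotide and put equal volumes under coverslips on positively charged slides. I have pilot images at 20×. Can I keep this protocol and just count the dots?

Yes, you can keep it. The buffer becomes a concern when circles are anchored to streptavidin-coated glass while they are being amplified. Products grown there spread into faint shapes with several peaks, and 15% PEG 4000 is needed to get about one spot from each circle. Yours grew in a tube, where the strands coil up in solution, and they met glass only after synthesis had ended. PEG has no established benefit in that format, although the evidence is preliminary. You could confirm this with a parallel tube, but there is no reason to delay your count.

1. Amplify all four batches in replicate with one master mix in the supplied buffer. Include a reaction without circles, and stop everything together so that the products reach similar sizes.
2. Label the products as before and prepare several dilutions of each reaction.
3. Apply equal volumes to slides from one lot, keeping coverslip size and binding time constant. This keeps the deposited fraction comparable.
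4. Image at least three fields per sample at 20× with a fixed exposure. Choose the positions beforehand so that you do not favor crowded areas.
5. Set one intensity threshold and one size range, and apply them to every image. Overlay the detections on a few images to confirm that each dot gets one mark.
6. Subtract the mean count of the circle-free control, then plot count against relative concentration on logarithmic axes. Use the range where the slope is near one, because crowded dots merge.
7. Multiply each corrected mean by its dilution factor and divide by the value for your reference batch. Report the variation between replicate reactions as well.

These ratios answer your question. Absolute concentrations would also require a known circle standard taken through the same steps, since some products may never attach to the slide.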